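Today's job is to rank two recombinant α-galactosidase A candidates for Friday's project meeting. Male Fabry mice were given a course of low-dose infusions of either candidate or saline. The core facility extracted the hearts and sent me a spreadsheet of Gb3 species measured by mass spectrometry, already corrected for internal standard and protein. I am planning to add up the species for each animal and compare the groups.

Gb3 carrying extra ceramide hydroxyls barely falls with enzyme infusion, and Fabry mouse kidney holds enough of it to mask differences in the total. With kidney, I would measure the non-, mono- and di-hydroxylated classes, rank on the first and show the others separately. These extracts are from heart, however, which essentially lacks the hydroxylated forms in these mice. My plan therefore stands. I will sum all species per animal, express each group as a percentage of saline, and compare candidates by their ratio of geometric means with a confidence interval.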